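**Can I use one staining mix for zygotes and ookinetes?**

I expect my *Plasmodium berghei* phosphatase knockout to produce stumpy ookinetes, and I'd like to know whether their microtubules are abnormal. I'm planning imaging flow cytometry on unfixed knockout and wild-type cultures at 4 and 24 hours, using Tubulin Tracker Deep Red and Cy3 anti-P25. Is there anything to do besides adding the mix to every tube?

Most people would start by staining every tube directly. That shows a discrete spot in 4-hour females and zygotes, but leaves even wild-type mature ookinetes nearly blank because their membrane restricts dye entry. You could easily mistake that for missing microtubules.

Keep your single mix, but first give the 24-hour cells 2 minutes in 250 µg/mL lysophosphatidylcholine and wash them. Then stain for 45 minutes at room temperature, with the tracker at 1:2000 plus your antibody. The buffer for all three steps is PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.

Not every lab sees the same thing, so run an untreated wild-type ookinete tube the first time, and skip the pretreatment if it labels. Your early sample serves as the dye control.

Only some treated cells will light up. Gate on P25 regardless of tubulin signal, keep the stumpy and round cells, and report the percentage labeled. Call the knockout's microtubules defective only once fixed-cell immunofluorescence or electron microscopy agrees.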